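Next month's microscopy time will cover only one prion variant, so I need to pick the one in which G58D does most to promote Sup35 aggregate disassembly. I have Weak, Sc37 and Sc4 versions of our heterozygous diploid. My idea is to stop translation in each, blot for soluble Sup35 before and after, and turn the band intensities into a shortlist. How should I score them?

Ranking by percentage gain would mislead me, because the variants don't share a baseline. Wild-type soluble Sup35 falls during a cycloheximide chase with Weak and Sc37, but shows no clear decline with Sc4. G58D at 1:1 removes the fall in the first two. I could therefore score a real effect as zero and discard the very strain I want.

So each variant needs its own wild-type partner, chased on the same day. That also checks the baseline in our background. For all six strains I'll calculate R = soluble after / soluble before, using boiled samples to confirm that total Sup35 holds. Then I'll see how far each mutant R exceeds its partner's.

Each mutant also gets a parallel chase with guanidine to inhibit Hsp104, starting at 3 mM. A higher R that guanidine lowers counts as evidence of enhanced disassembly, though it is indirect and won't give me a release rate.

Among the variants that pass both tests, I'll book the microscope for the one with the clearest margin over its own wild type.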